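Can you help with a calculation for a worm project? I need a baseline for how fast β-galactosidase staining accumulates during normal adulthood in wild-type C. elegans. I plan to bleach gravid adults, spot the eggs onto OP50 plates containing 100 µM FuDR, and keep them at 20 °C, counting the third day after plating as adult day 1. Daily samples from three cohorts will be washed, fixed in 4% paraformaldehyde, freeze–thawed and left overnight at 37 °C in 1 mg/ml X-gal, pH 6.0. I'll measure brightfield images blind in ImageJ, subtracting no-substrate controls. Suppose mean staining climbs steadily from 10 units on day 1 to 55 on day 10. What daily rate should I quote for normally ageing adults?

The arithmetic gives me (55 − 10)/9, or 5 units per day, but I need to check that these animals would be normal adults.

FuDR blocks thymidylate synthesis and hence DNA replication. It is normally added at late L4 or young adulthood, when somatic cell divisions are essentially finished. Here the eggs go straight onto 100 µM, so the larvae are exposed from hatching, while they still need divisions to build the gonad, vulva, hypodermis and ventral nerve cord. I would expect arrested or stunted, malformed, sterile animals. Calling the third day adult day 1 would not make them normal adults, and their staining could reflect drug damage and altered body size.

I also wonder about FuDR's effects on protein homeostasis. Those could shift the slope even with correct timing, but they are secondary to disrupting development.

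So I would not quote a normal ageing rate from this design. The 5 units per day describes only worms exposed to FuDR throughout development. I would hatch the eggs on drug-free plates, transfer to FuDR at visually confirmed late L4, and count adulthood from the final moult. For the baseline itself, I would include drug-free cohorts, transferred daily away from their progeny, and use their slope.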